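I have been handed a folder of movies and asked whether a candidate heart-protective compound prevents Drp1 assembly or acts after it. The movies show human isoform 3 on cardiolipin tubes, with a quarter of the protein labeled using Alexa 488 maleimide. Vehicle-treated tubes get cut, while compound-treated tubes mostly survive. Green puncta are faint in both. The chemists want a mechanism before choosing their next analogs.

The lipid channel supports saying that the compound reduces cutting. To say anything about assembly, I need the green signal to track functional Drp1. Cutting in the vehicle control cannot establish that, because the unlabeled majority could be responsible. This label can remove nearly all lipid-stimulated GTPase activity, and sometimes binding, so similar puncta might conceal very different scaffolds.

Experience with these probes is inconsistent across labs, so I will get our undiluted conjugate and check it. Alongside wild type, I will measure its GTPase rate with cardiolipin liposomes and divide by its rate without them, noting the absolute rates as well. I will also leave it alone on tubes for ten minutes and wash. A ratio near one, or no retained protein, means reshooting.

Replacements face those same tests, since GFP harms Drp1 at either end and BODIPY-FL iodoacetamide may promote aggregation. A passing C-terminal mEGFP fusion, mixed 1:1 with unlabeled protein, is a reasonable choice. Once that mixture cuts like wild type at matched radii, I can repeat the compound experiment and answer the chemists.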